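A hasty reader takes a blank lipid spot to mean that the test protein doesn't bind that lipid. Yet coating the spotted membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker covers the small lipid head groups.

Likewise, a histidine-tagged protein fused to a positively charged peptide can be plentiful in an extract and still run through the nickel column meant to catch it. The tag may be hidden, though clumping is also possible. Both methods can miss something that is there.

**Exercise**

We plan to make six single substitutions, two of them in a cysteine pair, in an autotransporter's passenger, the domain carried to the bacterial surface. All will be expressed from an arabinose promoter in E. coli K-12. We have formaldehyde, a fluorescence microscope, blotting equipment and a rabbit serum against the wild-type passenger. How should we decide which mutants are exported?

**Solution**

The tempting choice, staining fixed cells, infers presence from binding across samples that may differ in shape. Binding requires a reachable site, so concealment reads as absence. The serum corresponds to the test protein or nickel, and its epitopes to the head groups or tag. Export defects would be overcalled. Here, however, the obstacle would probably be the protein's own fold, so changing the blocking order is no answer, and detergent could expose internal protein.

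One substitution can abolish polyclonal staining while the passenger stays exported, functional and normal on a Western with the same serum. Give every dark mutant independent tests. Treat intact, unfixed cells at 10^9 per mL with 20 µg/mL proteinase K at 37°C, for a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Blot beside untreated cells. Also stain for a triple FLAG tag inserted near the passenger's C terminus, away from the substitutions. Digestion or tag staining indicates export. Call a defect only if the passenger is expressed, shows no surface tag or release, and is digested only after permeabilization.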